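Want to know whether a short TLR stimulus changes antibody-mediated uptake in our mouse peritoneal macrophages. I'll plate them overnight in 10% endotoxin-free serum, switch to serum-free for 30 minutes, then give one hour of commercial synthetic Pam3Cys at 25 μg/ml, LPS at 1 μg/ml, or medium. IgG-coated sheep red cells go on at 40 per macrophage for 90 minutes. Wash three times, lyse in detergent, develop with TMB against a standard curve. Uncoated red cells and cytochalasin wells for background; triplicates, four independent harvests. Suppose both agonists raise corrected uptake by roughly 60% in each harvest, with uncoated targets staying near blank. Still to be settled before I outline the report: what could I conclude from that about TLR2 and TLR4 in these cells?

My first thought is whether the two agonists really test different receptors. At 25 μg/ml, Pam3Cys contaminated at 0.1% would deliver 25 ng/ml of LPS, enough to matter. But it is chemically synthesised, with no bacterial source, and serum-free conditions blunt responses to trace LPS by removing LPS-binding protein. I think that explanation is unlikely. The reverse is more credible, because conventional LPS can carry lipoproteins that stimulate TLR2. Still, 1 μg/ml should engage TLR4 strongly even without serum, so I'd note the grade and regard TLR4 as the likely route.

Next I wonder whether I'm counting ingestion or attachment, since washing leaves bound red cells and TMB detects their haemoglobin too. Cytochalasin blocks engulfment while largely preserving binding, so subtracting those wells should remove most of that signal, provided each agonist has its own matched wells. With that correction, I doubt attachment explains a 60% rise. A brief hypotonic lysis of external red cells would confirm it. Uncoated targets staying near blank also argues against general stickiness.

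I would conclude that one hour with either a TLR2 agonist or a TLR4 agonist increases IgG-dependent uptake by roughly 60% in these macrophages, consistent with both receptors rapidly enhancing Fcγ receptor-mediated phagocytosis. I'd word the report in terms of those agonists. Proving that each receptor is required would take knockout cells or selective blockade, and the similar increases don't establish equal potency or a shared mechanism.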